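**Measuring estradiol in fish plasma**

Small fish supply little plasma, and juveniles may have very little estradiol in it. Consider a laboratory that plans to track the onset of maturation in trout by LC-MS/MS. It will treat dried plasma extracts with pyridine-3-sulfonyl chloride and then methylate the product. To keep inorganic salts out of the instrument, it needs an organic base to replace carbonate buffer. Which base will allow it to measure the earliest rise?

Peak size after sulfonylation depends on the reaction conditions as well as the amount of hormone. With estradiol standards, DMAP loses over half the carbonate signal with this reagent and about a third with dansyl chloride, despite working well with the aryl fluoride MPDNP-F. Quinuclidine, for reasons still unknown, roughly equals the buffer.

Plasma extracts call for a check with this reagent. Heat dried extract with 20 µL each of reagent (2 mg/mL) and quinuclidine (1 mg/mL) in acetonitrile for 15 minutes at 60 °C, then dry and methylate. Compare absolute peak areas against equal portions derivatized in buffer, and adopt quinuclidine once they agree.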